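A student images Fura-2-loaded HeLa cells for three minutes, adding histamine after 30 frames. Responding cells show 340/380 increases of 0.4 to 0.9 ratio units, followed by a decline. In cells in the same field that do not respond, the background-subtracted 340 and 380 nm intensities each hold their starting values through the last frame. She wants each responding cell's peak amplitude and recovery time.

**1. When would subtracting a constant baseline mislead her?**

It would mislead if the two signals faded at different rates, making the resting ratio drift. She would then correct using an exponential extrapolated from the pre-stimulus frames alone.

**2. Is that happening here?**

No. Both intensities hold steady in the nonresponding cells, so there is no fading to correct.

**3. How should she proceed?**

She should subtract each cell's pre-histamine mean as usual, read the peak A at time tp, and fit A·exp[−(t − tp)/τ] to obtain the recovery time τ.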